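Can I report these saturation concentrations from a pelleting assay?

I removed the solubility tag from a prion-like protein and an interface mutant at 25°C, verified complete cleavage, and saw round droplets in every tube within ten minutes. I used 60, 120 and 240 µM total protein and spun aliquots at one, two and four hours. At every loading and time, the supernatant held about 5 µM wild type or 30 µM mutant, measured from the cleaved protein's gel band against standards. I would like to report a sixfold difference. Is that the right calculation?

Yes, 30 divided by 5 is the comparison to report.

Same-day measurements go wrong when a weakly interacting construct is slow to begin condensing. It can remain clear for 10–12 hours after cleavage, and its clear tubes then get mistaken for tubes below the threshold. That situation calls for sealed samples and a common reading after at least 12 hours.

Your mutant, however, made droplets within minutes, and its supernatant reached the same level at every loading and sampling time. If it were still waiting to nucleate, the supernatant would follow the amount you put in. If droplets were still taking up protein, the supernatant would fall between spins. A steady value that is independent of total protein is the usual evidence for equilibrium, so you have no need for an overnight incubation.

You can finish in the normal way:

1. Choose one time on the plateau for both proteins, such as two hours. Keep the buffer identical and the tubes closed, and spin at the incubation temperature.
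2. Sample the supernatant without disturbing the dense phase. Continue quantifying the cleaved protein's own band within the linear range of your standards, since total absorbance would include free tag and protease.
3. Average across the three loadings to obtain one value per protein for each independent experiment. Report the mean and spread across those experiments.
4. Divide the mutant value by the wild-type value, and give the uncertainty of that ratio from your replicates.
5. State the buffer, temperature, incubation time and spin conditions. Include the cleavage gel and a droplet image, which helps show that you were not simply pelleting aggregates.
6. Plot supernatant concentration against both total protein and time, so that readers can see why you call these values saturation concentrations.

Under your conditions, the mutation raises the saturation concentration about sixfold.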